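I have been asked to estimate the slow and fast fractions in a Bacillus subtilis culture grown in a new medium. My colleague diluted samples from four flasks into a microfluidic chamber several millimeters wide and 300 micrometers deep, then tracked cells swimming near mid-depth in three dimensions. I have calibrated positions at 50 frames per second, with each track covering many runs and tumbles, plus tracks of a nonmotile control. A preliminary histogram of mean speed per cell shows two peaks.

Most people would fit two Gaussians to the per-cell speeds and report the weights, and I think that is right for these data.

I would hesitate if the bacteria had been held in cell-sized traps. There, a capable swimmer can alternate between vigorous motion and prolonged slow spells, possibly because the walls interfere with its flagellar bundle. A single score then confuses being slow for a while with staying slow, and classification has to begin with sliding-window traces. These cells, however, were tracked in the middle of a chamber 300 micrometers deep, far from any wall. That source of slow spells is absent, and ordinary tumbles are brief enough to average out over these tracks.

My plan is therefore the standard one.

1. I will inspect the tracks for linking errors and remove debris and clumps, applying the same quality rules at all speeds.
2. I will estimate any bulk drift and subtract it from the displacements.
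3. For each cell, I will divide path length by elapsed time, using the same light smoothing throughout. Processing the nonmotile control identically will show how much apparent speed comes from Brownian motion and localization noise.
4. For each flask, I will fit p(v) = w × N(v; μ1, σ1) + (1 − w) × N(v; μ2, σ2), where N is a Gaussian density and μ1 is the lower mean. Each cell contributes one value, and w is the slow fraction.
5. I will overlay each fit on its histogram and check that different starting values reach the same solution.
6. I will resample flasks, then cells within flasks, and refit to get an interval.

The report will give both fractions, their mean speeds, the track durations, and the overlap between the slow group and the control. It will state that the fractions describe cells sampled at mid-depth.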